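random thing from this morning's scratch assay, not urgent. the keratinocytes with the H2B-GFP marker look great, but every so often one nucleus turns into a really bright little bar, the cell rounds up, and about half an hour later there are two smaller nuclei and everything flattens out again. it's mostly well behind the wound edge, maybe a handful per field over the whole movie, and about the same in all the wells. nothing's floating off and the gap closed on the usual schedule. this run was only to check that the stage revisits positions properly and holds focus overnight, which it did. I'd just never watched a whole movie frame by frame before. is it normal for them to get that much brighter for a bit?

Yes, that's normal. You're watching cells divide. The chromosomes condense and pack the same H2B-GFP into a smaller space, so it looks brighter, and the bar is the metaphase plate seen edge on. Rounding up, then flattening out as two daughters about half an hour later, is just what healthy keratinocytes do.

Divisions behind the wound edge are expected too, since cells at the front are mostly migrating. Together with the gap closing on schedule, they suggest your overnight imaging conditions are gentle enough, so you can go ahead with the real experiment.

If you later measure nuclear intensity, leave enough exposure headroom that those bright mitotic frames don't saturate.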